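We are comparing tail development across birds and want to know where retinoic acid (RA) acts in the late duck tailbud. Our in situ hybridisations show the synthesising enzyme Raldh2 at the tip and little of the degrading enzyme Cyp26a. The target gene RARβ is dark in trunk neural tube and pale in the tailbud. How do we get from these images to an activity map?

Begin with what produces the colour.

1. A stain requires RA, a gene that responds to it in those cells, and a probe that detects the transcript. Schematically, stain = detection × (baseline expression + local responsiveness × RA activity).
2. A dark trunk establishes detection. Responsiveness varies between tissues, so a pale tip could mean either little activity or an insensitive gene.
3. The second possibility is real. In the late chick tailbud, RARβ, with its DR5 response element, largely misses activity revealed by Crabp2, with DR1/DR2 elements. Therefore, probe duck siblings for both.
4. Crabp2 staining could still be baseline expression. Blocking signalling removes the RA term, so any resulting loss identifies RA-dependent expression. Adding RA shows only inducibility.
5. Consequently, culture matched duck tailbuds for 24 hours with vehicle, RAR and RXR antagonists, or the synthesis inhibitor disulfiram. Start from the chick doses, 5 µM for antagonists and 1-10 µM for disulfiram. Develop all stains together.

Map with whichever target fades locally under blockade. The chick pattern cannot be assumed in duck, and the resulting map will not give RA concentrations.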